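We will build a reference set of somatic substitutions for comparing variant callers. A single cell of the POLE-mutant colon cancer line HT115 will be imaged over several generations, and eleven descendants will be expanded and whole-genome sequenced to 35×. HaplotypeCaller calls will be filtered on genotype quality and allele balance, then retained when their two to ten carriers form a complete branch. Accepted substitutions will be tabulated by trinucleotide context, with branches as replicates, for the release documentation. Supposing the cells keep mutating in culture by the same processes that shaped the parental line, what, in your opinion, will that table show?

Let's follow the founding cell. We isolate it, leave it in warm medium and photograph it repeatedly. Whenever it enters S phase, its proofreading-deficient polymerase epsilon leaves errors, and those escaping mismatch repair become fixed at the next replication. Its descendants carry that record through picking and expansion.

Could our handling write a different record? Light and transfers can cause oxidative damage, which also produces C>A changes. To reshape the table, though, that damage would have to rival roughly a hundred or more substitutions per division. Ordinary culture contributes far fewer, and gentle imaging that lets cells keep dividing is unlikely to close the gap. Mutations arising after picking are private to one descendant, so our two-carrier minimum excludes them, while the ten-carrier maximum excludes those the founder already had.

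We might also worry that a cell loses a chromosome segment, making an inherited variant appear branch-specific. Such calls would need to be numerous to dilute a hypermutator spectrum, and they would reveal themselves as regional clusters. They deserve a look before release, but are unlikely to dominate.

We should therefore see the familiar POLE pattern: prominent C>A at TCT, C>T at TCG, and a smaller T>G component, especially at TTT, with few C>G changes. That corresponds broadly to SBS10a, SBS10b and SBS28 over a background of other substitutions. Branches should differ in their totals but have similar proportions, with the shortest branches looking noisiest.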